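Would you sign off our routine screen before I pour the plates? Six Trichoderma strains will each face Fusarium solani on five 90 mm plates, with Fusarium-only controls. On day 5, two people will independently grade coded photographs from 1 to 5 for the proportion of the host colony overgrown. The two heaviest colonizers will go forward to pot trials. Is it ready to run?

Both graders will be looking at the outside of something whose contents you want to know. However well they agree, they'll share a blind spot, because an exterior view reveals little about how tightly material is packed or what lies below.

With Fusarium, that hidden space matters. Trichoderma can advance between the colony and the agar before showing on top, and two strains earning the same grade can hold different amounts of mycelium. A strong colonizer could get a middling grade and never reach your pots.

Keep the plate layout, but change the main readout before you start. Once the photographs are taken, remove the entire contents of each Fusarium outline, including the overlying Trichoderma and the bottom layer. Weigh, freeze and homogenize each harvest separately, and extract DNA from a weighed portion. Count Trichoderma copies by absolute qPCR, with specific primers for a target present once per genome in every strain. Your Fusarium-only controls should give no signal. Scale the counts to the full harvest, and shortlist on mean log10 copies per colony.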